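When does a measurement report something besides its name? An ion-conductance microscope measures height with a hovering pipette, but the hovering gap depends on surface charge. A strongly charged support looks too low, so a weakly charged film on it looks too thick.

Likewise, gene-silencing RNAs are ranked by how much they dim a fluorescent reporter carrying their target. Targets far from the fluorescent gene can score poorly, possibly because translation continues after distant cutting. Both readings absorb an incidental property.

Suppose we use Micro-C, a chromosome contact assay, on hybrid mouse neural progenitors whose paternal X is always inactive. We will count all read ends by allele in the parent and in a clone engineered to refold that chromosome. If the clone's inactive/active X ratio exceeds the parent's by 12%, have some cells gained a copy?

These samples differ in structure, and any count sensitive to structure can turn that difference into apparent abundance. Folding may act here as charge or target position did. In fibroblast DNase Hi-C, contacts within chromosomes inflate the inactive X, sometimes more after editing, so a gain could be illusory. For Micro-C this remains a suspicion.

Do not rely on the parent to cancel it. Recalculate using only pairs joining different chromosomes, excluding those between the two Xs. Assign each end independently and normalize to balanced autosomes. A real gain should persist, whereas a contact artifact should fade. Confirm with allelic ratios from genomic DNA.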